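Reading quickly, I'd have blamed a mouthwash's feeble action on its antiseptic, cetylpyridinium chloride. In fact the antiseptic can be much stronger alone. The preservative benzoate carries the opposite charge and probably ties it up in clusters, so the amount on the label overstates what is available.

My other reading concerns heme proteins from membranes. A detergent considered gentle can cost the heme one of its cysteine anchors, possibly by separating the subunits that provide them. The heme stays bound, so the preparation seems intact. In both cases, I'd have overlooked an ingredient because its purpose was mundane.

Now I have my own analysis to plan.

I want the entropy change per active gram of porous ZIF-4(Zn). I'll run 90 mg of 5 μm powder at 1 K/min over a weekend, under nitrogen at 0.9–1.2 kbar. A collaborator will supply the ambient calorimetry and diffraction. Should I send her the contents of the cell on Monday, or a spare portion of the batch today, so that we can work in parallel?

The spare portion is a fair substitute only if the medium does nothing, and at such excess I can't dismiss weak interactions. Nitrogen gets into the pores. Like benzoate, it could leave less active material than I weighed out, and like the detergent, it could change the structure that remains. Using the spare's active fraction would then make my answer too small.

The match fails at the remedy, since leaving out the offending ingredient afterwards is unlikely to restore this sample. ZIF-4 stays altered after hours in compressed nitrogen, even far below published amorphisation thresholds. Its transition ends up some 50 K higher, probably owing to trapped gas, and more than half can be inactive, much of that a dense polymorph.

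I'll send the cell's contents, labelled as a new material. I'll ask for a wide ambient scan and quantitative diffraction on either side of the peak. Then I'll divide my entropy change by f = 1 − w(dense) − w(untransformed), report both values, and call the corrected one a lower bound if any inactive material escapes quantification.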